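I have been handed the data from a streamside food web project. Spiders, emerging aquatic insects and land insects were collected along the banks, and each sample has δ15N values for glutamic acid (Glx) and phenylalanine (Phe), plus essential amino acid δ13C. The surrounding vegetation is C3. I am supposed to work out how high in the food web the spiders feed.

What matters most is the spider's own step. The standard equation assumes that every step widens Glx−Phe by about 7.6‰, but spiders appear to add only about 1.9‰. I would place them all about 0.75 too low. I can't divide everything by 1.9 either, since the steps below them fractionate normally. I need a separate term in trophic position (TP):

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

First, I'll estimate each spider's algal protein fraction, f, from the carbon data. That gives the producer baseline, β_mix = 3.4f − 8.4(1 − f). I must check that the aquatic insects really depend on algae, and count any litter share as terrestrial. Missing f by 0.1 moves TP by about 0.15.

Second, the insects get TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64, with their own f. I won't tune β to put them at 2, which would erase real omnivory and microbial steps.

Third, the spider constant rests on thin evidence, especially for web builders. Within each channel (algae, living plants, litter), I'll subtract the lowest prey's Glx−Phe from the spiders'. Intermediate consumers inflate this, so it is a noisy upper bound, but values well below 7.6‰ argue against the standard constant.

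Fourth, I'll propagate uncertainty in f and the measurements, along with standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

Last, I'll check that spiders sit about one level above their diet-weighted prey. My report should say that changing the spider constant shifts all spiders equally, and that chains in which spiders eat spiders will be undercounted.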